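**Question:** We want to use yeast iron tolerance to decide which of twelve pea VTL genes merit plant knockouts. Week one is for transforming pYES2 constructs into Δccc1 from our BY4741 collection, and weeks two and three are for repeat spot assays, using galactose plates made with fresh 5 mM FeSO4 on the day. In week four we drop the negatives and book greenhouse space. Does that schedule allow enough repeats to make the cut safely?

**Best answer:** The usual concern is ferrous iron oxidising while plates sit in storage, but you are pouring yours on the day.

What troubles me is that candidates will be eliminated for good on the word of one tester strain. Repeating an assay deals with chance variation. It does nothing about a genetic background in which a real but modest benefit fails to appear as growth, since that background is there in every round.

Your second and third weeks could thus agree perfectly and still give too short a list. The gene that matters most in pea might never reach the greenhouse.

There is a specific reason to take this seriously. Rescue of Δccc1 by legume VTLs can be present in the W303 derivative DY150 and absent in BY4741. The cause is unknown, and too few proteins have been examined to say how many of yours might be affected.

Rearrange the calendar around getting DY150 Δccc1 and its wild-type parent, even if that means waiting on another lab. Run both rounds in that background, with and without added iron, alongside empty-vector controls, VIT1 and ideally a VTL known to complement. Keep anything that reproducibly beats the empty-vector mutant, even if it falls short of wild type. If you begin in BY4741 while waiting, reserve another fortnight to put every negative through DY150 before making the cut.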